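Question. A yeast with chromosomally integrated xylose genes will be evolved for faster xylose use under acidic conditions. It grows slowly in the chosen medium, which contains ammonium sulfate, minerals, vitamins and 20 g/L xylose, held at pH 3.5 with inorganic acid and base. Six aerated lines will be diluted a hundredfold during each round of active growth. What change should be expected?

Model answer. Plasmid loss is the familiar worry during long passaging, but these genes are integrated.

The combination of stress and a frugal medium raises another possibility, that some nutrient will give out before the fuel does. In industrial liquors, yeast can multiply on hexoses and stall before reaching xylose, probably through poor nutrition, so that passaging yields tolerance without xylose use.

That outcome requires another carbon source on which cells can multiply first. This recipe has none. Every generation depends on xylose, however low the eventual plateau might be, and a variant that grows faster on it contributes more cells to the next flask.

Selection therefore acts on the desired trait, and growth on xylose at pH 3.5 should improve as suitable mutations arise. Passage all six lines in the stated medium, then compare their xylose consumption rates with the parent's.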